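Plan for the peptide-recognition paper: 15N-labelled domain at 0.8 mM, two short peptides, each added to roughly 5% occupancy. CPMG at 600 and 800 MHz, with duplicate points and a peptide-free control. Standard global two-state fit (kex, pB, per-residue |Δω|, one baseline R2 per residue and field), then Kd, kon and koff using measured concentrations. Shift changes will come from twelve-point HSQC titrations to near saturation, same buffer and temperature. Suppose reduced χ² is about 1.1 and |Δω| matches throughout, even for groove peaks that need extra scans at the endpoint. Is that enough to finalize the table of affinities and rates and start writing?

At 0.8 mM domain and 5% occupancy, there is 40 µM complex and 760 µM free domain. Free peptide is therefore Kd/19, or about 0.5 µM for a Kd of 10 µM and 5 µM for a Kd of 100 µM. The analysis obtains this small quantity by subtracting bound peptide from total peptide. A 5% error in pB or protein concentration moves it by 2 µM, and hence moves Kd by nearly 40 µM. Unless binding approaches the millimolar range, the affinity is poorly determined, and kon inherits the error. By contrast, koff is 0.95 times kex and avoids the subtraction.

The fitted pB may also be biased. One baseline R2 assumes that free and bound states relax equally, yet the groove peaks are weak near saturation. Dilution or residual binding exchange could explain that, but so could faster motion within the complex. Extra bound-state relaxation damps magnetization much as dissociation does. For an illustrative koff of 500 per second and an excess R2 of 50 per second, the apparent kex rises by about 10% and pB falls by roughly 17%, with the baseline absorbing the remainder. That is modest for the rate, but misassigns about 7 µM peptide, potentially more than the entire free pool.

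The shift differences can survive this almost unchanged, so their agreement identifies the minor state as the complex without validating its population. A reduced χ² of 1.1 cannot expose errors that the parameters absorb. Duplicates establish the noise, and the peptide-free control excludes exchange only in the free domain.

The table should wait for two things. First, Kd should come from fitting the titrations with ligand depletion included, repeating them at lower protein concentration if they are essentially stoichiometric. Second, groove R2 should be measured at high pulsing rate in the saturated samples. If its excess over the free value is only a few percent of kex, koff stands; otherwise, the dispersions should be refitted with separate bound-state rates. Then kon follows as koff/Kd.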